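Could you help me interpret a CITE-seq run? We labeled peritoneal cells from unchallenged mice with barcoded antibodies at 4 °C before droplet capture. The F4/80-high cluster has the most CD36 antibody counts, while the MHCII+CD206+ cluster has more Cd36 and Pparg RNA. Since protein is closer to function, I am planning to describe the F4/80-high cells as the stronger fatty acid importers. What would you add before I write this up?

I would expect the opposite ranking. Barcoded antibodies see only the chilled surface, and MHCII-high macrophages gain surface CD36 within 20 minutes at 37 °C. Despite being smaller and staining less, MHCII+CD206+ cells import more fatty acid, as your RNA suggests.

First, check intracellular CPT1A and TMRM signal by flow cytometry. If they side with the transcripts, drop antibody counts as your predictor. Next, feed fresh cells 5 µM BODIPY C16 for 20 minutes at 37 °C, wash cold, stain and compare subsets mouse by mouse. Write your description from that measurement.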